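Inducible lineage tracing is meant to mark one mammary cell type during a drug pulse, so that its descendants can be followed. In pregnant mice, however, another type can acquire marks without any drug, probably because the switch leaks.

Similarly, a chloride channel mutant supposedly keeps its slow gate open, leaving only fast gating to measure. The slow gate still closes, making the fast one seem shut too often. In both cases, a process presumed stopped contributes to the measurement.

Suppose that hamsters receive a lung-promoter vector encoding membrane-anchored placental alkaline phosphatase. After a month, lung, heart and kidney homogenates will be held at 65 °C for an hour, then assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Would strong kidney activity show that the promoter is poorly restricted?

Native phosphatase is the process presumed stopped here. Like the stray marks and slow closures, its contribution would be misassigned, exaggerating expression outside lung. Mouse kidney can stay highly active after these treatments. Hamster kidney may too, so withhold the conclusion until you have checked:

1. Process organs from several vehicle-treated hamsters alongside the treated samples.
2. Normalize to protein and calculate treated minus vehicle for each organ, with a confidence interval.
3. Stain reserved kidney from both groups beside a known positive tissue.
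4. Call similarly high readings with negative staining background. Accept renal expression only when staining or reporter mRNA supports an excess over vehicle.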